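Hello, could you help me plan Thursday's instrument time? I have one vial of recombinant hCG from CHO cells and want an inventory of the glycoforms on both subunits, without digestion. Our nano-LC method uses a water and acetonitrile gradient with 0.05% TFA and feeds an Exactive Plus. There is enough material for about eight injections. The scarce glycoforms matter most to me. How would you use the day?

Spend three injections choosing how to remove TFA adducts, which will otherwise take signal from your glycoforms and crowd the spectra.

Leave the column and source untouched. Acquire once without dissociation, once with in-source collision-induced dissociation and once with All Ion Fragmentation (AIF) at 10 eV. I expect AIF to give abundant alpha glycoforms about six times the parent signal and a tenth of the adduct-to-parent ratio. The in-source option can achieve nothing even at 100 V, though that is known from only one setup.

Measure parent intensity and the ratio for a strong, a medium and a weak glycoform. Adducts sit n × 113.993/z higher, for one to three TFA molecules at charge z. Whether AIF preserves glycoform proportions is unsettled, so check for a shift towards fewer sialic acids against the first injection.

Don't spend injections halving or blending TFA, because the adducts will stay. Adopt the most helpful mode that keeps the pattern. If adducts still obscure scarce forms and you can tolerate some subunit overlap, finish with AIF and 0.05% difluoroacetic acid in place of TFA.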